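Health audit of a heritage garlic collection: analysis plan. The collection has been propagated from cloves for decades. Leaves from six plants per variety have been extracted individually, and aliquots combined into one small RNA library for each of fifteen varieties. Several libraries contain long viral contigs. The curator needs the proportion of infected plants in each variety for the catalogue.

The customary analysis would call varieties without contigs healthy, reasoning that one sixth of a strong library's signal would still be obvious. However, that borrows a detection limit from different plants. With little virus or little silencing, six infected plants may supply too few small RNAs to assemble. The frequency of such misses in garlic is uncertain, so we will check directly.

**Discovery.** Candidates will include viruses assembled from any variety and those known in regional garlic. We will map all libraries against them, recording contigs, coverage and reads per million (mapped reads/total reads × 1,000,000). No mapping result will clear a variety.

**Counting.** All fifteen pools will receive RT-PCR for each candidate. Any amplification will trigger separate tests of the six stored extracts, however empty the library looked.

**Verification.** Primers will be compared with our assemblies, each run will carry positive and negative controls, and amplicons will be sequenced. Surprising detections will be repeated from new extractions.

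**Reporting.** Catalogue entries will give positive plants over plants tested, with binomial intervals. Varieties awaiting RT-PCR will be marked undetermined.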